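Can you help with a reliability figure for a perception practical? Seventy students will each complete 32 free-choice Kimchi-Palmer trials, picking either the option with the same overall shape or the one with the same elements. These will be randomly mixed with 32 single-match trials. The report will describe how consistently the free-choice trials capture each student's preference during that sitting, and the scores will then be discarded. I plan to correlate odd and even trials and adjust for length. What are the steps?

A split-half correlation describes agreement within one session, which can differ sharply from agreement between sessions. That matters when a score is chosen to represent a lasting trait. In young adults, for example, blocked Navon reaction-time bias is fairly consistent on the day but correlates only about 0.4 with itself a week later. Your claim concerns preference during a single sitting, so split-half answers exactly the question you are asking.

1. Extract each student's 32 free-choice trials in presentation order. Leave out the single-match trials, which have a correct answer and do not measure preference.

2. Code each global choice as +1 and each local choice as -1. The mean of all 32 is the student's preference score.

3. Number the extracted trials from 1 to 32, and average the 16 odd and 16 even trials separately. Alternating spreads early and late trials across both halves.

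4. Plot the two half-scores against each other and calculate their Pearson correlation, r, across students. Look at the spread as well, since the coefficient depends on students differing from one another.

5. Apply the Spearman-Brown correction, 2r / (1 + r). Each half contains only half the trials, so the raw correlation tends to understate the reliability of the whole score.

6. Draw 70 students with replacement, keeping each student's two halves together, and recalculate the corrected value. Do this 1,000 times and take the 2.5th and 97.5th percentiles as a 95% interval. This shows how precisely the class pins down the coefficient.

7. State the number of trials, the way you split them, the raw correlation and the corrected value with its interval.

You have no need to bring the students back. Run the practical once, as planned, and report the corrected split-half as the consistency of preference in that sitting.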